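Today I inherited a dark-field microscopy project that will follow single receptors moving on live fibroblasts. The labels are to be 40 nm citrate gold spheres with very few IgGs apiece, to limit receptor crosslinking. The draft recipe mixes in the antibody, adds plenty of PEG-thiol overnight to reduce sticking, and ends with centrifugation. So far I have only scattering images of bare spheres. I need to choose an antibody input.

Attachment matters before input does. Even sparse adsorbed IgG can vanish during a long thiol backfill and washing, probably through displacement, and empty spheres will still scatter brightly.

I will first modify the IgG overnight at 4 °C and pH 8.6 with a 2.5-fold molar amount of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, whose sulfur end grips gold. I will add twice the loading I want, allowing for losing about half. Experience elsewhere is inconsistent, so I will compare protein stripped from linked and unlinked labels on a gel before imaging.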